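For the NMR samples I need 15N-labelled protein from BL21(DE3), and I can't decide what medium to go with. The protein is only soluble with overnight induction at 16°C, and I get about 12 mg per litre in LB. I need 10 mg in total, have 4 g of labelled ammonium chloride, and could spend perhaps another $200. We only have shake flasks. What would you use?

I would use M9 with 1 g/L 15NH4Cl and 4 g/L glucose, and start with 2 litres. Minimal medium often gives around half the LB yield, so that should come close to 10 mg while leaving half your label for a second run.

Make the M9 salts without ordinary ammonium chloride, and add 2 mM MgSO4, 0.1 mM CaCl2, trace metals including iron, about 10 mg/L thiamine and your antibiotic. Sterilise the glucose, magnesium and calcium separately. First run 50 to 100 mL with unlabelled ammonium chloride and check the soluble yield, which tells you how much to grow at almost no cost.

For the real prep, grow a fresh colony in LB during the day, then dilute it 1:100 into 50 mL of labelled M9 overnight. Inoculate to an OD600 of about 0.05, with 500 mL per 2 litre baffled flask, and shake at 37°C and 200 to 250 rpm. Expect doubling to take about an hour. At an OD600 of about 0.6, move the flasks to 16°C and give them 30 to 45 minutes to cool before adding your usual IPTG concentration, since inducing while warm could cost you solubility. Harvest after 18 to 24 hours.

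If the pilot gives only 3 to 5 mg/L, simply use more of your 4 litres. Below that, spend the $200 on a 15N-labelled algal hydrolysate supplement such as ISOGRO or Celtone, at about 1 g/L, which often improves growth and expression. Another good option is to grow cells in LB to an OD600 of 0.7, wash them, and resuspend in a quarter of the volume of labelled M9, allowing an hour's recovery before cooling and inducing. That usually gives more protein per gram of label, with slightly lower incorporation. I would skip complete commercial labelled media, as your budget would buy too little.

Keep unlabelled yeast extract and casamino acids out of the M9, and check incorporation by intact mass, aiming for at least 95%.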